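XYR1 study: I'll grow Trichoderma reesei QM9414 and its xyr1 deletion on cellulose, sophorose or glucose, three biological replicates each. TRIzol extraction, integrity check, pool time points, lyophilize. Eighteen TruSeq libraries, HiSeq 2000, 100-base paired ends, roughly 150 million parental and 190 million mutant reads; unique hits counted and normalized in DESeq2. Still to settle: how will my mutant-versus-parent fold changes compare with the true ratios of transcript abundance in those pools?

A transcript can be lost during extraction, drying, poly(A) selection, amplification or unique mapping. Losses that depend on length, GC content or sequence uniqueness apply to the same gene in both strains, so they largely cancel in its ratio. Lyophilization follows the integrity check, but clean, dry RNA is generally stable, and only unequal degradation between strains would matter much.

Counting introduces a more specific concern. On cellulose or sophorose, XYR1-dependent cellulase transcripts take a substantial share of parental reads. If that share were 20%, their loss would inflate every other mutant transcript's share about 1.25-fold. DESeq2's median-of-ratios normalization removes this, along with the roughly 1.27-fold depth difference. It would fail if most genes shifted in one direction, which is unlikely to be a large effect even with hundreds of responders among roughly 9,000 genes.

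The fold changes should therefore track the true ratios in the pools closely for adequately expressed genes, measured relative to the typical unchanged gene. Roughly 17–21 million reads per library is sufficient for that. Weakly expressed genes will be noisier, and targets nearly silent in the mutant will show large decreases of imprecise size.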